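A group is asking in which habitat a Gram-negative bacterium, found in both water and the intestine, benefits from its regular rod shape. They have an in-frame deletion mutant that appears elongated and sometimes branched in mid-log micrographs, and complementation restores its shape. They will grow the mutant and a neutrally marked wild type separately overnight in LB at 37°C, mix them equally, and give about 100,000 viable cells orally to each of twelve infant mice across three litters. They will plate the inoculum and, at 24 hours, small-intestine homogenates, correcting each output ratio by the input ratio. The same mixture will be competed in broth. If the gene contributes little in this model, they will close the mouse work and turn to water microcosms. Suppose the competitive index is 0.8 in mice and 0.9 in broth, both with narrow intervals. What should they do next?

An index of 0.8 in mice against 0.9 in broth leaves a ratio of about 0.9, which suggests little cost specific to the intestine. Narrow intervals from twelve mice in three litters make chance colonisation an unlikely explanation. Input correction handles unequal mixing, the marker is neutral, and complementation ties the shape defect to the gene. A long cell yields only one colony despite its extra mass, but elongation in the mouse would tend to exaggerate a disadvantage in counts.

The inference about shape, however, requires that the mutant was misshapen when it met the host's barriers. Its defect was seen in mid-log cells, whereas the mice will receive overnight cultures. Gram-negative rods commonly become shorter on entering stationary phase, as division continues while growth slows, and an elongated mutant can partly or wholly resolve into short cells. The most distorted cells may also die overnight. Plating the inoculum would reveal neither change.

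If that happens, two similarly shaped strains will pass through the stomach, encounter bile and penetrate the mucus. These are among the steps at which a long or branched cell might fare worst. The defect could return once growth resumes, so the result does argue against a large cost during multiplication in the gut. By then, though, the mutant may already be established. An index of 0.8 could thus conceal a substantial role for shape in reaching the site of colonisation, and the broth competition, which has no such barriers, would not expose it.

Whether this mutant recovers its shape overnight is unknown, but finding out takes about a day and no animals. Before closing the mouse work, the group should measure length and branching in both strains, comparing overnight cultures prepared exactly as for dosing with mid-log cultures. If the defect persists in the inoculum, they can move to water microcosms with reasonable confidence. If it has faded, they should first repeat the competition with mid-log cells.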